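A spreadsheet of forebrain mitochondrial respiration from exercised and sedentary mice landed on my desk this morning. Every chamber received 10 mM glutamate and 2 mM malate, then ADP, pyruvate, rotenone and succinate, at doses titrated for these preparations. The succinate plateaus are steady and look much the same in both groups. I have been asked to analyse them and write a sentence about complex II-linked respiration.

I'll compare the plateaus as recorded, normalised to protein, with each mouse as one replicate. Matching rates would worry me if the runs had begun with α-ketoglutarate, which can suppress succinate respiration despite rotenone and hide a difference, probably by favouring the inhibitor oxaloacetate. These chambers began with glutamate, which removes oxaloacetate, and received no α-ketoglutarate. That gives me no reason to repeat them. I'll report the group difference with its confidence interval and, if the interval is narrow around zero, describe complex II-linked respiration as similar.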